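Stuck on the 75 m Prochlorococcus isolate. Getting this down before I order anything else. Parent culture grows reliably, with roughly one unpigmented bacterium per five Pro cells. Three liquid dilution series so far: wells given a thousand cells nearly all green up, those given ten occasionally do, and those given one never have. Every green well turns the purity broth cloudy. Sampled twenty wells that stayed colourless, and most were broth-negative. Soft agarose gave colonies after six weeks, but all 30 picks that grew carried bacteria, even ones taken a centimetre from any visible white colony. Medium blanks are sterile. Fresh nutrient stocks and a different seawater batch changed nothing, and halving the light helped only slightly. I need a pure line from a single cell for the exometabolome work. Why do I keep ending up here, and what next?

My best bet is that I'm selecting for the contaminant because dilute Pro needs it. Pro lacks catalase and relies on heterotrophs to remove hydrogen peroxide. The broth-negative, colourless wells fit: clean cells probably get separated, then die. Carryover or bacteria swimming to colonies could explain the agarose picks.

Next I'll plate on a filter over live helpers, which passes their chemical support but blocks swimmers. Not every strain grows this way, so undiluted control spots should green within two weeks.

1. Count exponential cells by cytometry. My 17% bacteria is workable, though under 10% is better.
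2. Pour 0.3% low-melting agarose in Pro99 with 1 mM sulfite and 6 mM bicarbonate, adding 100,000 helpers/mL (Alteromonas or my contaminant) at 35°C.
3. Once set, overlay a 0.2 µm polyethersulfone filter and immediately spot 10 µL drops at 125, 250 and 500 Pro/mL. Dry completely so contaminants can't swim, seal, and incubate upright for four to six weeks.
4. Pick from the most dilute spots. Averaging about 1.25 colonies per spot supports single-cell origin.
5. Screen with ProMM, other purity broths and SYBR staining, and replate contaminated clones.

If only dense spots grow, I'll try another helper and a healthier inoculum. Liquid dilution with fresh 1 mM sodium pyruvate is another option (0.3 cells per well, several plates, dim and humid, eight to twelve weeks), though pyruvate only partly replaces helpers.

My fallback is cloning in liquid with an antibiotic-sensitive helper and removing it once the Pro is dense enough to protect itself. Either way, I'll freeze the clean line and wean it off any pyruvate at high density before the exometabolome work.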